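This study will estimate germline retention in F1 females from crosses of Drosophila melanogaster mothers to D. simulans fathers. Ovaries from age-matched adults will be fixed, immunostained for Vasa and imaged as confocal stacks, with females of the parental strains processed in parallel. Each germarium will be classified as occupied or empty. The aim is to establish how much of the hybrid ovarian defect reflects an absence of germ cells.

Occupancy will be scored only with an anti-Vasa antibody shown to stain germaria of both parental species. The DSHB rat monoclonal does not qualify because it recognizes melanogaster Vasa alone of the two, whereas hybrids show only simulans Vasa from the germarium through stage 3. Its use could misclassify almost all occupied germaria, despite good staining in older chambers.

Acquisition settings will be established on hybrid germaria to capture weak signal. Because evidence for the expression delay is qualitative and confined to one cross, a subset from every cross will receive both antibodies. The monoclonal's miss rate will be calculated as M/N, where N is the number of germaria positive with the validated antibody and M is the number of those negative with the monoclonal.

Empty classifications will require confirmation with Traffic jam, which identifies somatic cells, and alpha-spectrin, which reveals spectrosomes and fusomes. The primary outcome will be occupied germaria divided by all germaria scored, reported with the antibody and ovary selection criteria. Monoclonal-only negatives will not be accepted as germ cell loss.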